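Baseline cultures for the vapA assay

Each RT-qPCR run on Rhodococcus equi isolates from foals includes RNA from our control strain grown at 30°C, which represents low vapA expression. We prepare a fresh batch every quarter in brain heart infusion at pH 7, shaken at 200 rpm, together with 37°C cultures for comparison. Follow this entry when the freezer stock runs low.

1. Grow everything in glass, including starters. Some plastics raise vapA mRNA dozens of times at 30°C, hiding most of the temperature response.
2. Start three independent cultures per temperature at OD600 0.1, using 3 ml per loosely capped 16 mm glass tube, so that conditions match.
3. Expect roughly a hundredfold contrast. If it is small, check the vessels first.
4. If plastic is unavoidable, compare several tubes per lot with glass at 30°C, matching fill and shaking. Lots differ, so accept and record only those agreeing within replicate variation.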